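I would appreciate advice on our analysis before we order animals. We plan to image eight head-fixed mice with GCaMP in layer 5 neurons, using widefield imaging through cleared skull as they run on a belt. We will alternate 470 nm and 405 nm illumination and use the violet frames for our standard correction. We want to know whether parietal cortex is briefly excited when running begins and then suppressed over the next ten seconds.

Each camera pixel collects light that has passed through tissue, blood and bone, so its brightness depends on more than calcium. In your preparation, even plain GFP gives a quick rise at running onset followed by a slow decline, exactly the sequence you hope to test.

Order two or three mice with GFP alone in layer 5, and match their surgery, optics and running to the GCaMP group. Switch both groups to glass windows if possible. That largely removes the quick rise, but expect the decline even with glass and layer 5 expression.

Put the controls through your entire pipeline, including the 405 nm step. That reference may leave the artifact behind, although evidence for this is thin. Plot parietal onset averages for both groups before and after correction to find out.

If corrected GFP is much smaller than GCaMP both early and late, keep the pipeline and report the calcium response. If the declines are comparable, hold back the suppression claim, and first try a GFP-calibrated correction, tested on held-out GFP mice.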